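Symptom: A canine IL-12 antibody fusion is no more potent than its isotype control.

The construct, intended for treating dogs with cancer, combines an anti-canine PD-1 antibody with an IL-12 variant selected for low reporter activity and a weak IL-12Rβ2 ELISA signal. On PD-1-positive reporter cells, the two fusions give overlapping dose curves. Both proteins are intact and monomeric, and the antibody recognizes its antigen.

Likely cause: The variant may still attach to cells unaided. An ELISA against IL-12Rβ2 misses capture through IL-12Rβ1, and a cytokine that is already tethered gains little from an antibody.

Check: Stain cells expressing both canine receptor chains with tagged variant and wild-type cytokine, leaving off the targeting antibody because it would dominate the signal. Start with 10 pM to 1 µM, adjust until wild type plateaus, and subtract the signal from receptor-negative cells. Confirm on activated dog T cells. Nearly normal staining supports this diagnosis.

Remedy:

1. Screen replacement variants in the same assay, beginning with the receptor-binding surface of p40.
2. Keep those with severely reduced staining that can still signal at high doses.
3. Rebuild both fusions and divide the isotype EC50 by the targeted EC50.
4. Verify that any advantage shrinks with free blocking antibody and vanishes without PD-1.

The capture explanation is inferred from limited work on mouse and human IL-12, so let steps 3 and 4 decide whether it holds for the canine protein.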